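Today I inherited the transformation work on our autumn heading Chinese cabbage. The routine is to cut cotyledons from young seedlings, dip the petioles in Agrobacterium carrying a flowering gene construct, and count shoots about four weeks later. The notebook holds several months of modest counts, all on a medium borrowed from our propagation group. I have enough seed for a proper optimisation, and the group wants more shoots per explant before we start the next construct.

I should germinate the donor seed on 50 µM tenoxicam and keep all subsequent media free of it. That could give roughly a third more shoots after infection. The obvious move is to supplement the co-cultivation or shoot plates, where the trouble shows, but tenoxicam seems to help only when given beforehand.

I also need to revisit the borrowed medium. Agrobacterium depresses regeneration and tends to move the best NAA concentration upward, which the propagation group would never have seen. I will test their level and three higher ones on dipped explants without changing cytokinin.

The dip will last about two seconds at an OD600 of 0.2, followed by three days in darkness at 23 °C and then shoot induction at 25 °C under a 14-hour day.

Since the benefit is not established across genotypes, I will compare treated and solvent-only seedlings in three replicates of 50 explants, with undipped explants as a reference. On day 28 I will score shoots per explant, and I will tally confirmed independent transformants separately.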